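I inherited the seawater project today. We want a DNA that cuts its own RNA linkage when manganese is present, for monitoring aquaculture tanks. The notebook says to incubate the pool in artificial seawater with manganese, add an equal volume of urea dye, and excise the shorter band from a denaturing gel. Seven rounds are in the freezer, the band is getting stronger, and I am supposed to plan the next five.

All that sea salt reaches the dye, so I could be enriching intact guanine-rich strands that stay folded in urea and run like product. EDTA alone would leave the sodium, and heated samples can refold within minutes. I will chelate all divalent metals with excess EDTA, ethanol-precipitate, wash with 70% ethanol, redissolve in urea–EDTA without added salt, and load directly after five minutes at 90 °C. First, though, I need proof of cutting. I will label both sides of the linkage differently and see whether the labels separate.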